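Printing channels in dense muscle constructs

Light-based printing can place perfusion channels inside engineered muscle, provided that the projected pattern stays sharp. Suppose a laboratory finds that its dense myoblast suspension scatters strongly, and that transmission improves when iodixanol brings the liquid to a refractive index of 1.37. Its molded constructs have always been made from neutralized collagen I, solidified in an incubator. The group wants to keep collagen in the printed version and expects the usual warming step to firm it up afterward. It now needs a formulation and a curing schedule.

A collagen resin that contains iodixanol must be solidified by covalent crosslinking. Warming ordinarily works by driving collagen molecules into fibrils, but iodixanol can block this process at only 3%, far below the roughly 22% needed for cells. The protein keeps its triple helix and can gel again after dialysis. For imaging alone, one could set the gel first and try soaking iodixanol in afterward. Printing needs the optical match during exposure, so light must build the network. The inhibition then becomes useful, because it keeps the resin workable.

1. Prepare a neutral, isotonic resin with final concentrations of 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP photoinitiator, all w/v. Protect it from light.
2. Read its index on a refractometer, aiming for 1.37–1.375. An additional 1% of iodixanol raises the reading by approximately 0.0016.
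3. Cure cell-free samples at 405 nm over a range of doses around 500 mJ/cm². Assess them at 37°C, since gelatin still sets on cooling in iodixanol and can make an uncured sample seem solid.
4. Add the myoblasts, keeping the final concentrations unchanged, and print. Adjust the dose until the walls hold and the channels remain open.
5. Rinse out uncured resin with warm medium, then assess cell survival and spreading.
6. Equilibrate the constructs before mechanical testing. Expect a soft material, with a storage modulus of a few hundred pascals at most, and allow for compressive stiffness to drop by about half during the first day in buffer. These figures are only rough guides, and pH may affect them, so measure the actual formulation.

Incubation will not rescue an underexposed print, because moderately or highly modified collagen does not heat-set even in the absence of iodixanol. Nor should the cured product be presumed fibrillar. If the muscle model depends on native fibrils, their presence must be checked directly.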